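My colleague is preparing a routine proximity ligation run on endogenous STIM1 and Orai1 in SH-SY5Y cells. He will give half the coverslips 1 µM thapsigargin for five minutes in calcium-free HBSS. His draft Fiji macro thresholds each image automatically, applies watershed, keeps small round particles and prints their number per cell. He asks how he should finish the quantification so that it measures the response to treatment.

The most important change is to make the macro report more than a number of particles. Under these conditions, spot area can reveal a response that counting misses. A modest rise in count remains possible, and labs disagree for unknown reasons, with counts sometimes rising substantially. He therefore shouldn't assume that area will win with his antibodies.

For each cell, the macro should output count, spot intensity and mean spot area (combined spot area divided by count). Watershed could divide enlarged spots, and his filter could reject them. I would drop both and hold the threshold constant within an experiment. Those settings are only a first try, and his conclusion should survive small threshold shifts.

He should then pilot the macro on resting, thapsigargin-treated and single-antibody coverslips stained together, ideally on three separate occasions. Amplification times must match, and images must be unsaturated.

My recommendation is to hold the main run until the pilot shows which output most consistently separates treated from resting cells, then name that one as primary and publish all three.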